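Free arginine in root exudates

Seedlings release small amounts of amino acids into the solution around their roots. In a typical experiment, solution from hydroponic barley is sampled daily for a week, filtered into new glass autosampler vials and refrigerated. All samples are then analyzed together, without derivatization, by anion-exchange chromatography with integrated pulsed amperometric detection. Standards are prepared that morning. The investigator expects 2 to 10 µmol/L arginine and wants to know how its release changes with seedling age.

A direct reading of the calibration curve could overstate early exudation and suggest a decline that never happened. Unwashed glass can contribute a peak that overlaps the barely retained arginine, and this peak grows with storage. The oldest samples therefore gain the most, and fresh standards cannot cancel the difference.

Before collecting samples, put pure water in glass and polypropylene vials. Inject some immediately and others after the longest planned storage. Convert the signal at arginine's position into an apparent concentration, b. At a true in-vial concentration C, the percentage bias is about 100 × b/C, so C must exceed 20b to keep it below 5%.

As a rough guide, b is around half a micromole per liter when fresh and 2 to 3 µmol/L after a refrigerated week, enough to double the weakest samples. The evidence is limited and the substance is unidentified, so measure b locally.

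Use polypropylene for samples, standards and blanks. Also run unplanted nutrient solution, alone and spiked at three levels, aiming for 90–110% recovery.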